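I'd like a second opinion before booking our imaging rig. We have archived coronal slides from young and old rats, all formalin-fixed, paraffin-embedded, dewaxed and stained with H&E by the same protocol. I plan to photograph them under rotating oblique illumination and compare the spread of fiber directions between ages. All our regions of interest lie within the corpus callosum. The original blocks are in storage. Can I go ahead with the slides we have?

Yes, use them as they are. Scanning before wax removal matters when you need gray matter orientations, which fade into noise after xylene and return only partly with staining. The corpus callosum is white matter and stays measurable, so there is no reason to recut. Your groups also share a preparation stage.

Clean the glass, set a fixed exposure on a stained slide, and image a full turn in 10–15° steps at about 45° incidence. After diffuser correction, average each pair of opposite peak angles, modulo 180°, and compare the spread between ages.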